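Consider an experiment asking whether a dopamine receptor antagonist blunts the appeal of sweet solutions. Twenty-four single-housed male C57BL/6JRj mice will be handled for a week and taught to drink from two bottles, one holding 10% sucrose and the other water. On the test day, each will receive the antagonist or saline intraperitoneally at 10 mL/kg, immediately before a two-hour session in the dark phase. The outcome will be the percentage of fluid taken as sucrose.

This design needs about two weeks of habituation to the injection itself. An unfamiliar intraperitoneal injection, even of saline, raises water intake in these mice from almost nothing to roughly half a milliliter in two hours, while sucrose intake changes little. Stress is the likely cause, but handling and restraint practice do not prevent the response.

The damage appears in the ratio:

Preference = 100 × sucrose / (sucrose + water).

Suppose a mouse drinks 2 mL of sucrose. With 0.05 mL of water its preference is about 98%, and with 0.5 mL it is 80%. A fall of that size can pass for anhedonia or obscure what the antagonist does. Prepare the animals as follows.

1. Record three or four stable sessions without injections, measuring each bottle separately. Subtract the drip from bottles on an empty cage, and watch for corrected volumes below zero.
2. Inject saline immediately before the session on consecutive days, continuing right up to the drug day. A daily schedule works, although it has not been shown to outperform other spacings.
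3. Decide readiness from water intake on injected days. This is the crucial judgment, because sucrose intake and rest-day drinking can both look normal in a mouse that still reacts to injection. Three consecutive sessions within the uninjected range is a reasonable rule of thumb. Continue if water remains high.
4. Take the last saline sessions as the baseline, and run a saline group alongside the antagonist group on the drug day.
5. Analyze sucrose and water volumes before the ratio. If water rises in all groups, saline included, habituate further and repeat the test.

Report both volumes with preference, and do not conclude that the antagonist reduces reward from a lower percentage when sucrose intake is unchanged.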